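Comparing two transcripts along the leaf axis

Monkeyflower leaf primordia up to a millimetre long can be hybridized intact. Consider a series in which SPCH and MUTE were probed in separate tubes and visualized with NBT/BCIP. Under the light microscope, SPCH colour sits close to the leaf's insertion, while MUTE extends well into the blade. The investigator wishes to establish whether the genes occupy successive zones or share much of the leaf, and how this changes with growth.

The answer depends on the apparently empty tissue above the SPCH stain. Colorimetric detection can overlook dispersed expressing cells, probably because it is less sensitive, making overlapping domains look successive. The essential change is to use tyramide amplification with confocal imaging. Separate DIG hybridizations remain adequate for comparing regions.

1. Hybridize new primordia, including sense controls, and complete the stringency washes. Quench native peroxidase with hydrogen peroxide, then block.
2. Add mouse anti-DIG and then peroxidase-conjugated goat anti-mouse, with washes after both.
3. React with Alexa Fluor 488 tyramide. Starting from the manufacturer's conditions, titrate antibodies and time to keep the controls dark.
4. If co-expression within cells also matters, hybridize DIG and FITC probes together at the outset. After the first development, inactivate the peroxidase and apply rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide. A control lacking the anti-rabbit conjugate tests inactivation. Give DIG to the harder target, and swap labels before believing a negative.
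5. Leave the tissue for two days in 1% Calcofluor White in ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v).
6. Mount in ClearSee and record stacks from base to tip, one channel at a time.
7. Score granular clusters within cell outlines, using orthogonal views to verify that they lie in the epidermis. Examine at least a dozen primordia, especially when seeking scarce double-positive cells.
8. Divide each cell's distance from the base by primordium length, and plot this against primordium length. Repeat without any nondividing petiole. Overlap appears where the two genes' points cover the same range.

Support for a missed domain is qualitative and comes from one gene in one species, so old measurements cannot simply be rescaled. Check your own material by comparing the fluorescent map with the purple specimens, which remain useful as a survey.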